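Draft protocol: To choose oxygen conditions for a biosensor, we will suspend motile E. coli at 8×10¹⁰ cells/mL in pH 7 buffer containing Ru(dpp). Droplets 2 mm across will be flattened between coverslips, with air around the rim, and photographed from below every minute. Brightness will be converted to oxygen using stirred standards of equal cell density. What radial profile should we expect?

Comments: The conversion assumes that everything in the light path stays as it was in the standards. Whenever another part of a sample alters the detected light, its effect gets credited to the target. Protein spectroscopists meet this when extra emission, probably from ionized tyrosine, survives buffer subtraction and makes a buried tryptophan seem exposed.

Here the other contributor is the bacteria. Oxygen penetrates roughly 300 µm at this density, well short of your 1 mm radius. Further in, E. coli stop swimming and sink, forming a scattering layer between dye and objective. Oxygen also dims this dye, so expect an inward decline followed by a false recovery. You could end up assigning oxygen to cells that have none.

Stirred standards lack that layer and cannot reliably correct for it. Please amend the analysis:

1. Pair every dye image with a bright-field image.
2. Outline the dense core in each, confirming at high magnification that its cells are immotile.
3. Mask it and report it as inferred anoxic.
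4. Convert intensity only in the motile shell, checking that oxygen approaches zero at the core boundary.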